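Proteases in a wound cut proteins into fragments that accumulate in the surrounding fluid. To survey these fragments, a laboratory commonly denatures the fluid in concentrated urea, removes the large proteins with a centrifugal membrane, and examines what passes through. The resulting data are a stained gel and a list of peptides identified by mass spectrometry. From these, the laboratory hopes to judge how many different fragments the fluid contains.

That judgement depends heavily on what is added before filtration. With 6 M urea alone, recovery is poor, and a bare gel and a short peptide list may agree simply because they share the same loss. RapiGest or trifluoroacetic acid improves both readouts, so a sparse urea-only result requires re-extraction before it is interpreted.

Combine 100 µL portions of one fluid with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. Include 0.05% RapiGest (final) in the first, 0.1% trifluoroacetic acid in the second, and neither in the third. After 30 minutes at room temperature, centrifuge through rinsed 30 kDa regenerated cellulose at 14,000 g for 30 minutes. Follow with 100 µL of the same buffer and pool the filtrates from each portion.

Compare the three by silver-stained Tricine gel and by LC-MS/MS without digestion. Enrichment with an additive shows that extraction was limiting. Rank buffers by unique peptides, as protein counts can conceal the gain. Support for these conditions is limited, so repeat the comparison for each new kind of fluid.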